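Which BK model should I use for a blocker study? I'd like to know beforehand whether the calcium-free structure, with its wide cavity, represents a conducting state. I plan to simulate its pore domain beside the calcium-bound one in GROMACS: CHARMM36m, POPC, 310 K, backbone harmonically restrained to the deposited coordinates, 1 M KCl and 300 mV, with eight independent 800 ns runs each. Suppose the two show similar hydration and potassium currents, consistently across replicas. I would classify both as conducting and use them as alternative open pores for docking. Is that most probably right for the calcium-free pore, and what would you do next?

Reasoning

Eight runs of 800 ns should reveal a large difference in conduction, and 1 M KCl at 300 mV helps produce countable crossings. Force field errors in absolute potassium conductance would largely be shared by the two structures. The harder issue is whether the setup allows the calcium-free pore to close, because replicas reproduce a shared bias as faithfully as a real property.

Without calcium and near zero voltage, as in a structural sample, BK is overwhelmingly closed. A wide cavity does not contradict this, since a pore can stop conducting without a tight helical gate. In the calcium-free conformation, the cavity lining is more hydrophobic and lateral openings face the membrane. Closure could thus involve loss of water, entry of lipid tails, or both, assisted by small movements of the inner helices.

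Backbone restraints suppress those movements. They could hold the cavity just wide enough to remain wet and hinder lipids from entering, while a freshly built bilayer may already be slow to populate the openings. The strong field also favors wetting of a hydrophobic cavity. Similar hydration and currents could therefore arise because the protocol has disabled the gate. Real BK can open without calcium at large positive voltages, but that involves voltage sensors absent from this model, so it would not validate the result.

The calcium-free structure more probably represents a nonconducting state, or one close to it, although the closing mechanism is less certain. The calcium-bound structure should serve as the open pore for docking. The next calculation should compare both as full-length channels with the pore backbone released, equilibrated at zero voltage while cavity water and lipid entry are followed, before conduction is retested at a lower voltage. Meanwhile, the calcium-free model should be treated as a candidate closed state.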